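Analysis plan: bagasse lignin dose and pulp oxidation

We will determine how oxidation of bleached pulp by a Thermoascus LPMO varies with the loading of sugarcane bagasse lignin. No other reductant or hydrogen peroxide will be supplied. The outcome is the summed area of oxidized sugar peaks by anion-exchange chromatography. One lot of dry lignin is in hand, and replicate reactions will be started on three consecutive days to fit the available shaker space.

Yields from lignin-driven reactions can depend on the mixture's history before enzyme arrives. Although dissolved phenolics appear to deliver the electrons, a day's warm contact between lignin and cellulose can cost product without any liquid being removed. A shared slurry kept warm across start days could therefore distort the dose response.

Each reaction will instead be built from dry lignin, with pulp, buffer and enzyme added in the same session at a short, fixed interval. Delays will postpone the entire run. Lignin will not be prewashed, as washed solid retains little donor activity.

Loadings will bracket 10 mg/mL, with 2% w/v pulp and 25 mg enzyme per gram of cellulose, shaken for 24 hours at pH 5 and 50 °C. Each day will include enzyme-free and donor-free blanks and a 1 mM ascorbate reference.

Because the timing effect has limited support and differs among laboratories, we will verify it with replicate held tubes given equal enzyme exposure. Holding will be permitted only if the held-to-fresh ratio of blank-corrected areas approaches or exceeds one.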